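Dear student,

Absorbance spectra help identify which amino acids hold heme in a membrane protein. But the detergent keeping that protein soluble can remove a cysteine contact, possibly by pulling subunits apart, so that you count too few.

Similarly, phosphate buffer can lower the yield of certain polysaccharide-cutting copper enzymes by delaying their activation and hastening their failure. No common mechanism is implied. In each case, though, a plentiful ingredient that nobody thought to vary helps determine the result.

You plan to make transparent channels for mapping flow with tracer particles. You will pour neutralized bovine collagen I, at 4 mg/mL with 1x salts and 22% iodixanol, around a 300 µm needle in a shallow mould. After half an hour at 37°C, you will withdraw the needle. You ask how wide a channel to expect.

Your recipe also has a dominant, unvaried ingredient, whose small effects on proteins could add up. For detergent or phosphate, read iodixanol, and for heme binding or catalysis, read fibril formation. As it happens, even 3% iodixanol can keep collagen from setting, though it gels again once freed of the additive. Expect no channel at all, because liquid will fill the needle's track.

Cast without iodixanol and warm for 30–60 minutes. Once the gel holds, soak it in isotonic 22% iodixanol, changed two or three times, allowing about an hour each for a 1 mm thickness. Include it in the flowing liquid too. Try one mould first, since we don't know how finished fibrils tolerate soaking.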